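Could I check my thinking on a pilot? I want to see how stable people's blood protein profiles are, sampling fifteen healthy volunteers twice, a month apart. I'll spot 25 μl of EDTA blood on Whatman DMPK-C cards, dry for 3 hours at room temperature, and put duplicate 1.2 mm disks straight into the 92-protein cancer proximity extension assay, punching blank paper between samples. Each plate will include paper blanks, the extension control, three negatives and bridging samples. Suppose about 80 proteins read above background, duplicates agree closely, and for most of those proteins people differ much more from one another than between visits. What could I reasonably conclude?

My first reading is that people have individual protein profiles that stay fairly steady over a month. What could undo that? Drying might denature some proteins or hold them in the paper, which could account for some of the dozen you don't detect, though those may simply be scarce in healthy people.

But the assay needs two antibodies to bind each target, so about 80 signals above background tell me plenty of recognisable protein is coming out. Close duplicates indicate that recovery is repeatable. And with every sample dried the same way, a consistent fractional loss of a protein shifts everyone's values together. To fake your pattern, drying losses would have to differ greatly between people yet repeat for each person a month later, which is implausible with identical handling. Erratic losses would make visits agree less well.

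So the reading holds. Most detectable proteins are reproducibly measured in these dried spots and are stable over one month relative to the differences among healthy volunteers. I'd report an intraclass correlation and confidence interval for each protein.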